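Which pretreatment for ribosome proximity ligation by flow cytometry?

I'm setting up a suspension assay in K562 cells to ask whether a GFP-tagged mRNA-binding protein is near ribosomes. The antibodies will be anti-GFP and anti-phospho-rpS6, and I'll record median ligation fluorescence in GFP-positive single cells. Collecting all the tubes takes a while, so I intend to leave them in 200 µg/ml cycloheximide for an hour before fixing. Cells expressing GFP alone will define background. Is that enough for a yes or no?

No, because a negative answer could come from your pretreatment. In HeLa cells, that regimen sharply reduces the ligation signal between phospho-rpS6 and one overexpressed, GFP-tagged RNA-binding protein. Emetine lowers that protein's signal too. The effect is known from dot counts and isn't established in K562, but your cytometer reads the same ligation products. GFP alone tells you the background and cannot reveal signal that the drug removed.

I would set it up this way.

1. Fix some cells without any inhibitor, and keep your GFP-only control. The HeLa signal is detectable without a drug, so you may need none.
2. If you need stabilization, give cycloheximide at 100 µg/ml for 15 minutes. This preserves the HeLa signal, though it isn't known to improve it. Stagger the additions so that each tube gets the same exposure, since nobody knows whether dose or duration matters more.
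3. Stain the samples together, use the same instrument settings and gates, and compare treated with drug-free fluorescence across independent cultures.
4. If you also want to probe dependence on translation, put strong cycloheximide and puromycin in separate extra tubes.
5. Before describing any decrease as release, measure your protein and phospho-rpS6 in every condition, and check on a sucrose gradient whether the protein leaves the ribosomal fractions. Release is one possible explanation, and reduced amount or accessibility of either target is another. A shift after puromycin, which disassembles ribosomes, would not show that stalling releases the protein.

An eIF2α blot won't let you skip step 3. Strong cycloheximide and emetine induce its phosphorylation, but that isn't known to predict signal loss reliably.

Take your yes or no from drug-free cells against GFP alone. Use mild cycloheximide for later runs if it gives the same signal, and leave it out if the signal falls.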